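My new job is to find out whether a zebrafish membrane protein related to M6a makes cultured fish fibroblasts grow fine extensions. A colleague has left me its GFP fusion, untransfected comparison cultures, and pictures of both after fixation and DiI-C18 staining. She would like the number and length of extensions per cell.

If this protein makes thin tubules, DiI might fill them poorly and understate its effect, even with identical staining. I cannot assume that happens in fish cells, so I will compare dye and GFP traces. My main measurement will use GFP, against a GFP-tagged, non-tubulating surface protein. Red constructs with NBD-C6-sphingomyelin, which tends to reach tips better, are my fallback, subject to the same check. Fixation can also destroy or shorten extensions. I will compare tag counts and lengths live and fixed in both groups, and stay live if either drops.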